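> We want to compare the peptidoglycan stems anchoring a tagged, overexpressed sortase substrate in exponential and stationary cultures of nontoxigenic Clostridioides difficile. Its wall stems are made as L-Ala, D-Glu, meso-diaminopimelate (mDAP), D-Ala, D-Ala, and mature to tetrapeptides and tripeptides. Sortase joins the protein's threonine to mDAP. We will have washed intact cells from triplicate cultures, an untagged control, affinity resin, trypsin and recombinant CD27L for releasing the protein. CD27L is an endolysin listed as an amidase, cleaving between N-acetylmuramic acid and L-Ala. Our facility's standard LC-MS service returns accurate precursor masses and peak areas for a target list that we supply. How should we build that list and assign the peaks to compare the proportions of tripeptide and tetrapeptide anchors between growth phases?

The natural list is the protein's last tryptic fragment, ending at the sorting threonine, joined to either Ala-Glu-mDAP or Ala-Glu-mDAP-Ala. Those differ by one alanine, 71.037 Da, which is easy to resolve. But mass only counts alanines, so reading it as stem length requires every stem to retain its first L-Ala.

Does that hold here? It rests on CD27L being listed as an amidase. That label needn't exclude other cleavage in your digest, and you're using intact cells, whose own wall hydrolases can survive washing. If anything cuts between L-Ala and D-Glu, a tetrapeptide becomes Glu-mDAP-Ala, which has exactly the formula of the ordinary tripeptide. I don't know that this happens, but hydrolase activity could vary with growth phase and manufacture the very difference you're seeking. Triplicates would reproduce the error, and the untagged control wouldn't reveal it.

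Could you just watch for Glu-mDAP, the corresponding product from a tripeptide? Finding it would be a warning, but its absence wouldn't clear you if most anchors began as tetrapeptides. Two chromatographic peaks wouldn't tell you which isomer was which, either.

Other worries are less troublesome. Overexpression may leave unanchored protein, but that lacks the stem and has a different mass. Cross-linked anchors are heavier too, so they won't be mistaken for these species, although your result will describe the released monomeric anchors. Unequal ionisation affects absolute proportions but should preserve the direction of a shift.

I would therefore list the terminal peptide plus 301.127 Da for Glu-mDAP, 372.164 for the ambiguous pair, 443.202 for the full tetrapeptide and 514.239 for the pentapeptide. Arrange targeted MS/MS beyond the standard service, covering every peak of the ambiguous mass in both phases. Fragments containing Ala-Glu without mDAP support the true tripeptide, whereas loss of terminal Glu with mDAP-Ala retained supports the clipped tetrapeptide. Integrate the isomers separately, using diagnostic fragments if they coelute.

Then count Glu-mDAP with the tripeptides and Glu-mDAP-Ala with the tetrapeptides in each culture. I'm certain precursor mass cannot separate those isomers, so leave that peak unassigned until fragmentation places its alanine.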